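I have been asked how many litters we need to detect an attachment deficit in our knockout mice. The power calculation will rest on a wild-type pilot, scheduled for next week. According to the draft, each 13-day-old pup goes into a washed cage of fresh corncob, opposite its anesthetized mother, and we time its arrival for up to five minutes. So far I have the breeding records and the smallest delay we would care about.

My estimate will only be as good as the pilot latencies, so the floor comes first. On entirely fresh bedding, most pups this age may freeze even with their mother there, probably because the surroundings are unfamiliar. Times would pile up at 300 seconds, and I would be sizing an experiment on fear.

I'll reserve soiled bedding from each litter's own cage and evenly spread 30 cc of it mixed with 100 cc of clean corncob. Each pup gets a cleaned, dried cage and a new portion. That ratio is a working recipe with no claim to being optimal, so I need to see most pilot pups set off and arrive. If they sit still, I'll revisit the bedding before extending the clock.

Once the settings are fixed, I'll use several pups from each of several litters to estimate arrival rates and variation within and between litters. Then I can simulate the delay we care about, censoring nonarrivals, and find how many litters give adequate power.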